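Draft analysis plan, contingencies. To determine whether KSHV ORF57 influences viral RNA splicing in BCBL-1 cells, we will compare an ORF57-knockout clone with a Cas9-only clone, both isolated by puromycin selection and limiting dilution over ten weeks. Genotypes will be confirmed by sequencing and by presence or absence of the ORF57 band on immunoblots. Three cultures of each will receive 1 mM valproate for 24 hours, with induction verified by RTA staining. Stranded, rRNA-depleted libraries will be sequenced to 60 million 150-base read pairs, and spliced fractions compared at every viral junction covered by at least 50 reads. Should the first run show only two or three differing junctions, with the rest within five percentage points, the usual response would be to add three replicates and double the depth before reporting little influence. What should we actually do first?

More sequencing helps if noise is hiding an effect, so I would start there. At 50 reads, a junction that is half spliced has a sampling error of about seven points, or about six for a difference between two sets of three cultures. If nearly all your junctions agree within five, they are probably well above the cutoff or almost wholly spliced or unspliced. Doubling both replicates and depth would at best halve the error around differences that are already small.

That leaves out junctions that never passed the filter. Doubling depth recovers those now at 25 to 49 reads, but a transcript that fell from 100 reads to ten would remain invisible. Since ORF57 supports the accumulation of many lytic RNAs, its most dependent targets could be missing from the comparison.

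Could the knockout or induction have failed? Sequencing and the immunoblot argue against much residual protein, and RTA staining excludes a failure to start reactivation. But RTA acts upstream of ORF57, and none of these checks shows that the clones are otherwise equivalent.

That is the doubt I cannot dismiss. BCBL-1 cells typically carry dozens of episomes, and a complete knockout must have edited or lost every one. You may therefore be selecting an unusual survivor, with fewer or rearranged genomes or a host background that compensates for the loss. ORF57 is largely silent in latency, which weakens the case for gradual adaptation, but does not remove that bottleneck. Assuming a doubling every one to two days, ten weeks also allows 35 to 70 generations of divergence before a 24-hour test. Six cultures would still represent one clone per genotype, and would reproduce any such peculiarity more precisely.

ORF57 may truly have little influence, but I am fairly confident that expanding this comparison could not establish it. I would first deplete ORF57 acutely in the parental BCBL-1 population, induce within days alongside a nontargeting control, and measure splicing by targeted RT-PCR. Confirm strong protein depletion in the induced cells, and make sure the panel covers junctions that dropped below your read cutoff as well as changed and unchanged ones.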